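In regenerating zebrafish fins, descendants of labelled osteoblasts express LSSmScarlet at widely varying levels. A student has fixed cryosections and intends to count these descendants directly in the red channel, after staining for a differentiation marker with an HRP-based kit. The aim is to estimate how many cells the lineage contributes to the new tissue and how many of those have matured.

A cell enters a fluorescence count only if its signal after staining exceeds the detection threshold. Call its initial background-subtracted brightness B, the fraction retained r, and the threshold T. The cell is counted when rB > T, which requires B > T/r.

Halving retention thus doubles the brightness a cell needs, and as r approaches zero the whole lineage disappears. The peroxide block that starts most HRP procedures can take LSSmScarlet to that limit, even at 0.3% for 15 minutes at room temperature. No correction factor recovers a cell that emits nothing.

It follows that the staining must keep r near one. Drop the peroxide block and reveal the marker with a far-red fluorescent secondary, which makes tissue peroxidase irrelevant.

Then measure r by imaging the same cells before and after the full procedure at fixed settings:

r = (cell after − background after) / (cell before − background before).

Include a buffer-only section and confirm that dim descendants persist, since the exact loss in fixed tissue is not established.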